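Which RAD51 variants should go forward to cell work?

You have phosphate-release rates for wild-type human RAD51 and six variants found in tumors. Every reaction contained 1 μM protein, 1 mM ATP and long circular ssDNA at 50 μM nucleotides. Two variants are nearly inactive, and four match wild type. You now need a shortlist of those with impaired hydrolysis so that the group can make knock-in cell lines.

A shortlist containing only the two inactive variants could miss real defects. Wild-type ATPase activity peaks and then falls as ssDNA increases, and variants need not fall in proportion. At your 50 nucleotides per protomer, a variant with little more than half the normal turnover can match wild type.

Before dropping any candidate, titrate all seven proteins from 0 to 30 μM nucleotides, sampling closely around 3 μM, and compare them near the wild-type peak. Shortlist those with lower peaks. If a peak requires more DNA, test that variant's binding separately.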